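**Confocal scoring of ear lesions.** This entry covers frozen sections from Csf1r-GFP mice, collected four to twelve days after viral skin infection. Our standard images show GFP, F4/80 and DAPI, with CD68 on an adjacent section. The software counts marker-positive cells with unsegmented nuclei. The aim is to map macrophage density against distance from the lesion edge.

1. Co-stain Ly6G (clone 1A8) and Ly6C on the scored section. Ly6G+ cells of probably non-monocyte origin can satisfy every standard criterion, including nuclear shape.
2. Map Ly6G+ cells separately before counting macrophages. Include late lesions, because these cells can accumulate after monocytes.
3. Inspect z-stacks, since touching cells can appear to share markers.
4. Check doubtful populations in separate CX3CR1-GFP mice. Missing signal argues against monocyte origin.
5. Label maps lacking Ly6G as "reporter-positive myeloid cells," because the other features cannot settle identity.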